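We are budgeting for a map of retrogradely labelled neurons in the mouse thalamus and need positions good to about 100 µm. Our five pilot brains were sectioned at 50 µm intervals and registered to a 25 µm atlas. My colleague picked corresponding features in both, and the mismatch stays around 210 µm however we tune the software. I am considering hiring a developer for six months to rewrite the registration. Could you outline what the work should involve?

A quick reading would blame the whole 210 µm on the software. That number also includes your colleague's error, which can be several times the algorithm's, so even a perfect rewrite might barely change it. Marking again cannot reveal features she always misplaces. Separate the contributions before hiring.

1. Ask her to define about 20 landmarks spread widely through the atlas.
2. Reslice the atlas at a tilt typical of your brains, at 50 µm intervals, dropping incomplete end slices.
3. Rotate and shift each slice randomly, starting with limits of 2.5° and 10 pixels and adjusting to your material. Add nonrigid warps from the pilot registrations, vary the contrast and save all transforms. These define the true section-to-atlas mapping G.
4. For each landmark a, find its true position s on the nearest slice. Verify that G(s) is within 25 µm of a, which is half your spacing.
5. Register the stack with your current settings, including the angle and plane search, to get T.
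6. Have her mark the unregistered stack and the pilot brains, selecting sections herself and seeing no transforms or results. Call each mark h.
7. Compute annotator error |G(h) − a|, algorithm error |T(s) − G(s)| and combined error |T(h) − a| in 3D, multiplying voxel distances by 25 µm.
8. Plot these beside each pilot brain's distances, labelled as combined error.

If her simulated error resembles the real mismatch, your test has probably reached her limit and gives little reason for a rewrite. If the real mismatch is much greater, examine overlays for failed alignment or unclear anatomy. Do not subtract the two, as the difference is noisy and the conditions differ.

An algorithm error above 100 µm would support further development. A lower value is encouraging but does not prove you meet the target, because the simulation has matching anatomy, no tears and warps your software can represent.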